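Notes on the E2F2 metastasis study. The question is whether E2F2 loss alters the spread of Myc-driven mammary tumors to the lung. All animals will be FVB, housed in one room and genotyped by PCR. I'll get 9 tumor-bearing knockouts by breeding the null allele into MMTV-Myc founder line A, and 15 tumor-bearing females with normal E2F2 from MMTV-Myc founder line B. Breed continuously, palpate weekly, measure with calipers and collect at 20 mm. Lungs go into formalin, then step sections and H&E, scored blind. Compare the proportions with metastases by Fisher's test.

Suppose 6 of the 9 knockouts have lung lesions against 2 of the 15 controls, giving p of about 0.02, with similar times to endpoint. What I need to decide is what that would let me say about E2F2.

Let's write down what differs between our groups. One is E2F2-null with the line A transgene, and the other has normal E2F2 with the line B transgene. Every mouse that differs in E2F2 also differs in founder line, so Fisher's test cannot tell us which is responsible.

Could the founder matter enough? We need it to move metastasis from 13% to 67%. Independent founders have different integration sites and usually different copy numbers, which can change Myc level, timing and the cells expressing it. Those differences can alter tumor histology and metastatic behavior substantially, so a gap this large is credible from the line alone. A shared FVB background and room do not remove that. Similar times to endpoint and collection at 20 mm argue against the knockouts simply having longer to spread, but tumors that grow alike can still disseminate differently.

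We therefore have a problem beyond whether an E2F2 effect would generalize to other lines. We have not isolated an E2F2 effect in either one, and adding animals to these same groups would not help.

All we could say is that line A knockouts had lung metastases more often than line B controls. To ask about E2F2, we should intercross E2F2 heterozygotes, with one parent carrying the line A transgene, and compare transgenic null and wild-type female littermates under the same breeding schedule and endpoint. If those controls also metastasize at around two-thirds, the founder explains our result. If they stay low, we have evidence that E2F2 loss promotes lung metastasis in that line.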